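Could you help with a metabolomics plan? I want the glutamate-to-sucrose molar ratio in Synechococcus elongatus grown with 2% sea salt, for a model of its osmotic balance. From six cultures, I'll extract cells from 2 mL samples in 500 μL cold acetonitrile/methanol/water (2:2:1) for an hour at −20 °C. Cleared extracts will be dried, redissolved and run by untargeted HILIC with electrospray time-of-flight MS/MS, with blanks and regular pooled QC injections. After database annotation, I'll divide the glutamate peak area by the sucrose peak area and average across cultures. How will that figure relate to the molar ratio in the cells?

Let's follow each molecule from the cell to its peak. The area we measure is the amount present multiplied by its recovery and its instrument response. Dividing two areas gives us the molar ratio only if those factors match for both compounds.

We could worry first about misidentification. Both compounds should be abundant in salt-grown Synechococcus, so that is a modest risk, although disaccharides fragment similarly and we should confirm retention times with standards.

Response is the much larger problem. Glutamate carries ionisable groups, whereas neutral sucrose spreads its signal over adducts, fragments and the deprotonated ion. They also elute in different solvent compositions, with different suppression from residual sea salt. We would need their responses to agree within perhaps 20%, but as a rough expectation they could differ severalfold or by more than tenfold. Pooled QCs track drift, and averaging six cultures reduces scatter, but neither removes this bias.

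So our figure will be the molar ratio multiplied by an unknown factor, and it may not even tell us which solute is more abundant. For the osmotic model, we should add known amounts of carbon-13-labelled glutamate and sucrose with the extraction solvent, then quantify each against its own calibration curve of unlabelled-to-labelled signal, diluting into the linear range. We should harvest by rapid filtration and keep any rinse isotonic, since fresh water releases osmolytes. We can then calculate moles of each, take the ratio for each culture and average those.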